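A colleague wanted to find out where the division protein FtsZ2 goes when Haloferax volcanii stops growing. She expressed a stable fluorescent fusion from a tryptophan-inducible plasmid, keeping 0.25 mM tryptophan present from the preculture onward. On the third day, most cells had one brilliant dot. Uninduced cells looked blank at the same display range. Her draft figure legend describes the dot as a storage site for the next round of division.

Test whether the dot disperses when growth resumes before calling it a storage site. Dilute the induced and uninduced cultures into their respective fresh media, and take images at 0, 6, 12 and 18 hours, tallying rings apart from foci. Even mild continuous induction of a polymerizing fusion can produce a single bright body that survives regrowth. Such a body is probably an aggregate and is poor evidence of normal localization.

The blank control also needs another look. Leaky expression in stationary cells can yield multiple small spots about a tenth as bright, in just as many cells. Add a labelled panel with its display maximum near one tenth of the induced maximum above background, then adjust it from the measurements. Report spot number, size and intensity for both conditions. Spots caused by leak should fade within about 12 hours of regrowth.

If the dot persists, repeat from a tryptophan-free preculture with lower or briefer induction. These expectations come from FtsZ1 and may not transfer exactly, and imaging alone cannot prove aggregation.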